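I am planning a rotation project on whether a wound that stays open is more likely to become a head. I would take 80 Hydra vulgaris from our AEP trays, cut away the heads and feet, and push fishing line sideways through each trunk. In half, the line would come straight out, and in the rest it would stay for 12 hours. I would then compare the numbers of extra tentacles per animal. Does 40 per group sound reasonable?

Change the strain before you think about group size. AEP does not form ectopic oral structures after head and foot removal and 12 hours of transverse impalement. Adding animals would not fix that, and you could wrongly conclude that wound duration is irrelevant. Wnt measurements would not alert you either, because AEP still turns those genes up.

Basel and 105 both respond. Basel fits your question especially well, since it makes some ectopic tentacles after immediate withdrawal and more when the line stays in.

Assign the animals to your two groups at random. Remove each polyp's head and foot, and at once pass 0.3 mm line across the middle of the column. Withdraw it immediately or after 12 hours, as assigned. Add some intact, impaled polyps as negative controls. Exclude animals that heal around the line, and prepare spares so that you still have your 40. Count ectopic tentacles on day four, with the dishes coded.

Request Basel now, and begin once the culture can supply both groups.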